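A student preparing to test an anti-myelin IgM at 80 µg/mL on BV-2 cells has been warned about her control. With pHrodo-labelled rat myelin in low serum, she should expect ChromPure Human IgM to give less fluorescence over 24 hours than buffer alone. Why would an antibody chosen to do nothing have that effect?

Most people would first blame a preservative and exchange the buffer. That is worth trying, followed by a second nonbinding IgM, but neither is sure to work because the cause is unsettled. The control may engage inhibitory receptors, although a preservative or contaminant could also be responsible. Nor does the dimming identify the affected step. The dye reports acidity, so the cells might be ingesting less myelin or delivering less of it to acidic compartments.

The consequence is the same under any of these explanations. Were the control to lose a quarter of the basal signal, an inert antibody would seem to add a third.

The student can therefore proceed without solving the mechanism. She should place buffer, control and antibody wells together on every plate, calculate the three pairwise ratios in at least three independent experiments, and derive confidence intervals from their logarithms. She should reserve the isotype comparison for specificity, and credit her antibody with stimulation only when it outperforms buffer alone.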